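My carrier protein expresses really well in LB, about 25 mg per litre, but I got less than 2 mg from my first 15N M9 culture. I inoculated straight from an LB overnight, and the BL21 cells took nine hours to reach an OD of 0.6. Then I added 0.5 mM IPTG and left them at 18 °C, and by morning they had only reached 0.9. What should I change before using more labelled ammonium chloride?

Your cells were probably struggling before induction, most likely from the abrupt move from LB into M9, and cooling plus IPTG then stalled them. I'd add a minimal medium starter and supplement the M9, testing both with ordinary ammonium chloride first.

Grow a fresh colony in LB for about six hours, dilute 1:100 into M9 and grow overnight at 37 °C. Use that to start prewarmed M9 at an OD of 0.05 to 0.1, in a baffled flask no more than a fifth full. Expect doubling every 60 to 90 minutes.

If adapted cells are still slow, suspect the medium. Each litre should contain M9 salts, 1 g ammonium chloride and 4 g glucose, with 2 mM magnesium sulfate, 0.1 mM calcium chloride, about 10 mg thiamine and trace metals including iron. Add the supplements from sterile stocks after autoclaving, and check that the pH is 7.0 to 7.4. Low iron or magnesium slows growth, while recipes with only 2 g glucose limit the final density.

If growth is healthy until induction, the problem is more likely the induction conditions or toxicity, since apo carrier proteins can inhibit E. coli growth. Grow to an OD of 0.8 and split into 50 mL cultures, comparing 0.2 mM IPTG for 20 hours at 18 °C, the same for five hours at 30 °C, and an uninduced control at each temperature. Compare final ODs and run total and soluble fractions on a gel. If only the induced cultures stall, favour the shorter expression, or coexpress Sfp if you want holo protein. Around 8 to 15 mg per litre would be a reasonable target.

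Should yields stay low, grow four litres in LB to an OD of 0.7, pellet gently, wash in nitrogen-free M9 salts and resuspend in one litre of 15N M9. Allow an hour's recovery before inducing. Whichever route you take, use 15N in any M9 starter for the real run, and check that your premixed salts don't already contain unlabelled ammonium chloride.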